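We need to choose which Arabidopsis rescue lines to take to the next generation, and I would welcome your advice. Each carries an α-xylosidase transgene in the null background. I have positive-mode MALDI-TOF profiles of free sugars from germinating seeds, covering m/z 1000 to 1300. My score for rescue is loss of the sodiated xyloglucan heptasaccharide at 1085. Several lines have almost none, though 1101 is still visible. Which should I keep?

Identify 1101 before discarding any line. Dismissing it as potassium could hide oxidized heptasaccharide, which can be a major product when germinating seeds lack this enzyme. A poorly rescued line could therefore show little 1085.

Compare candidates with wild type and the null using high-resolution LC-MS/MS in negative polarity, where metals no longer confuse the assignment. Measure 1061.341 and, separately, its oxidized partner 15.995 Da higher at 1077.336. Verify the latter by its 941 fragment, a 136 Da loss replacing the normal 120 Da. Keep lines in which both forms approach wild-type levels.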